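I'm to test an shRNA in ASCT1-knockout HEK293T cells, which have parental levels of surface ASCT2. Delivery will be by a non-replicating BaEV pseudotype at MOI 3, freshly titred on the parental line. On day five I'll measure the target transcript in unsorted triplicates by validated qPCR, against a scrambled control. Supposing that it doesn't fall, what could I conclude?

I'd be carrying a dose from its calibration system into an altered one, where it may no longer mean the same thing. An antifungal peptide rated in buffer can be much weaker in growth medium, probably in part because of salt.

For that to happen, the change must remove something the potency relied on. A BaEV titre relies mostly on ASCT2. Cells left with only human ASCT1 are transduced at well under 1% at this MOI, so even an excellent hairpin would look useless in them.

My cells have lost the poor receptor and kept the good one at its normal level. Human ASCT2 is enough for efficient entry, and MOI 3 should reach over three quarters of them. I'll use the dose as planned, and read an unchanged transcript in the usual way: this construct gives no useful knockdown, and I should try another hairpin.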